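Seeing staphylococci grow in a high dose of a plant flavonol, a hurried reader marks the compound inactive. Yet a quarter of that dose may stop growth. The reversal is possibly due to clumping, and only a dilution series uncovers it.

The same haste can declare a plant extract safe. Intestinal cells may stay intact at the top dose but leak at lower ones, perhaps because the injurious constituents precipitate when concentrated. Both errors come from trusting one heavy dose of something barely soluble.

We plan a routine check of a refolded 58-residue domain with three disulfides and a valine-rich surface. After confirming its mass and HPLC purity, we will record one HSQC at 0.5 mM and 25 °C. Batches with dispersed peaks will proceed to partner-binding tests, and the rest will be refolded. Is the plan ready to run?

This decision also rests on a single crowded sample, in which self-association could suppress the very response being sought. The HSQC takes the place of the growth or leakage test. When a folded domain aggregates, its core signals broaden out of sight and the remaining peaks resemble random coil. Mass and reverse-phase HPLC normally miss such noncovalent assemblies, so good batches could be refolded repeatedly. Amend the plan as follows.

1. Treat peaks concentrated at 7.8–8.5 ppm as undecided, and keep the batch.
2. Dilute an aliquot to about 20 μM, extend acquisition substantially and inspect low contours.
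3. Introduce CHAPS stepwise, up to about 10 mM, at fixed pH and temperature. These are starting values based on limited evidence. Many additional dispersed peaks suggest folded protein.
4. Test binding without CHAPS too, since detergent may mask it. Give the ¹⁵N-labeled partner a slight excess of unlabeled domain, and compare peak heights and positions with a nonbinding-domain control.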